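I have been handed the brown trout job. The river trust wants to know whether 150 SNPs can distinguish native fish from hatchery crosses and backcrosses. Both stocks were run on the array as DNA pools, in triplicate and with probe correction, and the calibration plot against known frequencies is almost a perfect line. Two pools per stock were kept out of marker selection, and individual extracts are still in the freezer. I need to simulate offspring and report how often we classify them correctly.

What catches my eye is that both baselines come from pools. These can exaggerate Fst despite excellent calibration, possibly because rare shared alleles read as absent. My reserved pools share that bias. I will type some pools' members individually and compare Fst both ways against one fixed reference. Before simulating, I will move zeros and ones inward, initially to 0.025 and 0.975, then shift the stocks toward each other until panel Fst falls by at least the measured excess. This lightly tested heuristic gives me cautious power figures, but not unbiased frequencies.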